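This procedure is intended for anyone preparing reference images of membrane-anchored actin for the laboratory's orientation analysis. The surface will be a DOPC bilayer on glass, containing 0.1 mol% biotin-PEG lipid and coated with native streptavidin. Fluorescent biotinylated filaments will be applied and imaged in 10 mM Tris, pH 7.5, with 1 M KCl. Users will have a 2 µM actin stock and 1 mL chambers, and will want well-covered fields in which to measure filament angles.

These images arise when a linker protein joins biotin on the membrane to biotin on a filament, holding the filament close enough to the glass to be lit by total internal reflection. How many filaments appear depends on the pairing of linker and salt. With avidin on a supported bilayer at pH 7.5, 1 M KCl leaves the field nearly empty, and 50 mM gives dense coverage. This procedure uses native streptavidin, for which 1 M is the correct choice. Given enough filaments, it saturates in about ten minutes, whereas at low salt it captures few. Follow the usual high-salt preparation.

1. Form the bilayer on clean glass and keep it submerged, because exposure to air damages the membrane.
2. Coat it with native streptavidin and rinse. Linker left in solution could join filaments together before they reach the surface.
3. Use phalloidin-stabilised filaments in which one monomer in six carries biotin. Phalloidin keeps them intact on dilution, and the biotin provides anchoring points along their length.
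4. Dilute the stock 4–40-fold in the 1 M KCl buffer. Stronger suspensions can leave tangles, in which angles are hard to measure.
5. Transfer about 200 µL into the chamber with a cut tip. The wider opening reduces the shear that breaks filaments.
6. Allow about ten minutes for attachment, then repeat the addition until coverage stops rising. Two to five portions are normally enough.
7. Flush with five to ten chamber volumes of the same buffer to remove unattached actin, which would otherwise drift through the images.
8. View the surface by total internal reflection fluorescence. Filaments lying flat appear as lines. Examine dots in widefield, since they can be longer filaments anchored at a single point.

Keep the chamber in the 1 M KCl buffer, record the reference fields, and measure angles from the filaments that lie flat.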